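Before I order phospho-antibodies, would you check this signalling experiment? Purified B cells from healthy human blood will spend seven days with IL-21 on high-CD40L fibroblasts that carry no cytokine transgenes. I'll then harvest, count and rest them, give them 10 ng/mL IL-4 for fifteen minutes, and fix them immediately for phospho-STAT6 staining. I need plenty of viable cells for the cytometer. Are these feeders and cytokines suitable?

Your cells meet IL-4 only after they have been grown and counted, fifteen minutes before fixation. IL-4 lowers viability and yield when human blood B cells are expanded in it on CD40L feeders with IL-21, especially on a high-CD40L clone. Your expansion contains none, and without it, high and low clones give similar viability. Keep your feeders, grow the cells in 10 ng/mL IL-21 with the usual half-medium changes on days 3 and 5, and give the 10 ng/mL IL-4 pulse on day 7 exactly as planned.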